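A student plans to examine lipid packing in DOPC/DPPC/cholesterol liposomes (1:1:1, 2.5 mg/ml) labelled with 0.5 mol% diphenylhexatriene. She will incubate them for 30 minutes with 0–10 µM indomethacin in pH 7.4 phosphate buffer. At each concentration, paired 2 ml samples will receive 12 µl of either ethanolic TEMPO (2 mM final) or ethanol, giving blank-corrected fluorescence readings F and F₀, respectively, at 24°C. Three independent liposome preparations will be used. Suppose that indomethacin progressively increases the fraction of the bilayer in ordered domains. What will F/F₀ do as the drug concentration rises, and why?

Diphenylhexatriene distributes fairly evenly between ordered and disordered domains, whereas TEMPO partitions preferentially into loosely packed, disordered lipid and quenches only at short range. Probe in ordered domains is therefore relatively protected, and F/F₀, the fraction of fluorescence surviving quenching, reflects how much of the bilayer is ordered.

Could indomethacin mimic this protection by interacting with TEMPO itself? It would have to disable a substantial share of the quencher, but at 10 µM drug and 2 mM TEMPO, even complete one-to-one binding would remove only 0.5%. TEMPO in the membrane also exchanges rapidly with the aqueous pool, so it would not be depleted locally. The drug's slight absorption of the excitation light cancels in the ratio, and both samples in each pair contain the same 0.6% ethanol.

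F/F₀ will therefore rise as the indomethacin concentration increases. As ordered domains expand, more of the diphenylhexatriene resides in tightly packed lipid that largely excludes TEMPO, so a greater share of its fluorescence escapes quenching.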